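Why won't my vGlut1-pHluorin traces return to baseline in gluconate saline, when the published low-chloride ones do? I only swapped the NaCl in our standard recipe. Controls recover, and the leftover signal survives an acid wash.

Most likely the reporter is retrieved but the vesicles reacidify poorly, since surface signal would quench in acid. Retrieved vesicles trap bath saline, and in low chloride its buffer can set their final pH, probably because the pump stalls early. To explain the mismatch, check these in order.

1. Your buffer may be stronger. Gluconate in 25 mM HEPES can leave a plateau even when controls recover, so try 5 mM in both salines, matching osmolality.
2. Your final chloride or substitute may differ from theirs. Swapping only NaCl typically leaves about 10 mM, so copy their full recipe, then add chloride back to test for rescue.
3. Recovery may just be slower under your conditions. Match their temperature and train, and record for five minutes.

Try returning to chloride saline and stimulating again to check reversibility. Also test methanesulfonate, which doesn't buffer and can allow full recovery even in 25 mM HEPES. Attribute to chloride only what persists across substitutes and buffer concentrations, most likely slower acidification.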